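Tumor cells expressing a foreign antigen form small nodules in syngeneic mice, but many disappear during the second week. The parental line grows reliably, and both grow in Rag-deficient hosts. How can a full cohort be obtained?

This pattern points to T cell rejection, so I'd try one 200 µg intraperitoneal dose of depleting anti-CD8, such as clone 2.43, at implantation. Tumors can then establish, and by about three weeks endogenous CD8 cells can recover, infiltrate abundantly and express exhaustion markers, probably because antigen persists. This may vary by line, so confirm depletion and recovery in blood with a noncompeting antibody and watch for late regression. If rejection continues, try 100 to 200 µg each of anti-CD4 and anti-CD8 on days -2 and 3.

Blocking the early response may weaken later immunotherapy despite recovered counts. For treatment studies, include undepleted treated controls and compare responses and the residency marker CD103 on tumor-specific CD8 cells.

Transgenic hosts expressing the same protein on your background are also dependable, but tolerance removes much of the endogenous response, so antigen-specific studies may need transferred T cells.

If initial priming must stay intact, first try three to five times more cells in 50% Matrigel. Failing that, sort for lower antigen expression or rederive the line from a tumor that grew progressively, confirming that it still presents the antigen, since escapees often lose it. Inducible expression, switched on after establishment, is another option if you can engineer the cells.

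Compare your preferred approach with the current method (plus isotype, if testing depletion) in five mice each, following them for at least four weeks. Then size the cohort from the observed take, implanting 25 for 20 tumors at 80%, for example. Randomize only after the second week and any CD8 recovery, among tumors that have grown on consecutive measurements, so that spontaneous regressions aren't mistaken for responses.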